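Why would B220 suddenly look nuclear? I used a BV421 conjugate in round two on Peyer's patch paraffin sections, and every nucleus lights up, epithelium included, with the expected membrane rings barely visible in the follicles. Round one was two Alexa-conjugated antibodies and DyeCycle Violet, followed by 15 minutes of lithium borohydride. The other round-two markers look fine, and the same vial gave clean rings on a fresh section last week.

That's almost certainly DyeCycle Violet left over from round one. It's a DNA dye excited at 405 nm, with emission that overlaps BV421 heavily, and in paraffin sections it can stay bright through repeated lithium borohydride treatments. That explains why every nucleus is bright, including the epithelium, while the real B220 rings are swamped. The clean result on a fresh section says the antibody is fine.

To confirm it, look at the violet channel in a post-bleach image, if you took one. Otherwise, put a spare section through DyeCycle Violet and borohydride, add no antibody, and image it at your B220 settings. You should see the same nuclei.

The simplest fix is to reserve that channel for the counterstain, which you need for registration anyway and shouldn't have to reapply, and move B220 to Alexa Fluor 488 or 647. On antibodies, both bleach well with borohydride, and you can add a round if those channels are full. Longer bleaching is unlikely to help, and DAPI or Hoechst would cause the same clash. If you need to keep BV421, leave out the DNA dye until B220 has been imaged and bleached, and register on a repeated structural marker. Alternatively, use a far-red counterstain such as DRAQ5 and give up that channel instead.

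You can probably rescue this slide by bleaching and restaining for B cells in another channel. The first antibody will still occupy many of its epitopes, so the same B220 clone may stain weakly, and a paraffin-validated CD19 or CD79a antibody is a safer choice. I wouldn't quantify B220 by subtracting the round-one nuclear image, because lymphocyte membranes sit too close to their nuclei for that to be reliable.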